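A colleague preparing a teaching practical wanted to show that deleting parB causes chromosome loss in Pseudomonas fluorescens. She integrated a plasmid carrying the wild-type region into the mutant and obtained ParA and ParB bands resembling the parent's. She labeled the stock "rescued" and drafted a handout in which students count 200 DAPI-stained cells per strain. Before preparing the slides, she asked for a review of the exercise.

Normal amounts of partition proteins on a blot do not guarantee normal partitioning. In P. aeruginosa, a single-crossover parB integrant can pass that check while segregation and motility stay defective, whereas restoring the native locus brings them back. The evidence is confined to one allele and background, so P. fluorescens could behave differently, but the label is premature.

She should make a true revertant the main control. Using a counterselectable marker such as sacB, she should select the second crossover, then confirm loss of the plasmid, duplication and deletion allele by PCR and sequencing. Comparing it with the parent, mutant and integrant, all in one medium and growth phase, will show whether her present stock is rescued. Recovery of the revertant would assign the defect to the replaced region.

The counts also need pooling. Seeing no anucleate cells among 200 leaves a 95% upper bound near 3/200, or 1.5%, which could conceal a substantial defect. The class should collect about 1,000 cells to detect the phenotype and at least 5,000 to support full rescue.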